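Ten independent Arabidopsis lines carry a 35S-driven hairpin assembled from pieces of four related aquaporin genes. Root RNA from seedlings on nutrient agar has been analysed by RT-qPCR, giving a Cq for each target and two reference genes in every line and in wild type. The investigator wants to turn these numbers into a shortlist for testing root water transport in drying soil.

The customary calculation ranks lines by their knockdown on agar. Its flaw is that it treats the fraction of transcript remaining as a constant of each line. A simple model shows why it need not be.

Suppose a gene is transcribed at rate s and its RNA decays with rate constant d. Its steady wild-type abundance is W = s/d. The hairpin adds a decay constant k, while loss of related gene products may multiply transcription by a factor f. The line then contains L = fs/(d + k), so

R = L/W = f × d/(d + k).

A constitutive promoter supplies the hairpin, but does nothing to fix f, which can differ for each gene and environment. Whenever f exceeds (d + k)/d, the target rises above wild type even though RNAi is still working. Agar data contain no estimate of f in drying soil, so R must be measured there for every target.

If PCR doubles its product each cycle, starting abundance is proportional to 2^(−Cq). Defining ΔCq as target Cq minus mean reference Cq cancels sample input. Subtracting the wild-type ΔCq for the same condition and time gives ΔΔCq, and hence R = 2^(−ΔΔCq).

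The procedure follows from this.

1. Track wild-type roots through soil drying, and choose early and later harvests covering each gene's expression.
2. Grow all candidates, wild type and empty-vector plants that way, with at least three biological replicates.
3. Obtain R for each target and untargeted paralog, using stable references and primers outside the hairpin.
4. Select on the individual values, considering abundance too. An average below one can include an overexpressed gene.
5. If a target always escapes, change the construct or narrow the claim.
6. Remeasure expression during the transport experiment, and require independent lines to agree.

Cross-regulation is a plausible explanation rather than a proven one, and the supporting observations come from a few fungi. Comparing R between agar and soil tests whether knockdown shifts in these plants.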